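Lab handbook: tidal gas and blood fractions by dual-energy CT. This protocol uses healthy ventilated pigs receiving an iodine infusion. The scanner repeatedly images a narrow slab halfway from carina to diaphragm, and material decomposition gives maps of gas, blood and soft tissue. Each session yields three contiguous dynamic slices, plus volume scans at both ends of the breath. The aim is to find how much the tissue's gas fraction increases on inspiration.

Simple subtraction tends to understate the gain. Lung at this level becomes denser towards the hila, losing about 0.3 percentage points of gas per millimetre, and inspiration draws that tissue into the slab.

1. Mask large vessels and bronchi uniformly, because even small inclusions move the average.
2. Fit inspiratory gas fraction against cranial position to get the slope g. Use the dynamic slices, since holding the breath permits further recruitment. Expect a negative slope, but verify it, as not every laboratory finds one.
3. Obtain mean caudal travel d by deformable registration from expiration to inspiration, and review the alignment. Repeat for each PEEP and ventral-to-dorsal third, because healthy lung moves most in the middle and dependent thirds.
4. Calculate tissue change = observed change − g × d, using inspiration minus expiration. For example, a 7-point gain with g = −0.3 points/mm and d = 5 mm becomes 8.5 points.
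5. Compare tracked and stationary regions in the volume scans, because the adjustment has not been directly validated.
6. Interpret small inspiratory rises in blood fraction cautiously, since incoming tissue could explain them.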